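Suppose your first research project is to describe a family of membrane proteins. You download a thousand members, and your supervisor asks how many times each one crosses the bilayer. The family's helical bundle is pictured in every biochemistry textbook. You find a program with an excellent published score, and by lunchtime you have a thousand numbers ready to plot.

How many independent chances did that program get? Perhaps only a handful, because your proteins resemble one another. Its reputation was earned on diverse proteins, but here one blind spot could spoil half your answers. A famous fold won't protect you, and neither will sequence profiles.

So audition several algorithms. Give them well-characterized members of each major subfamily, processed exactly like your data, and tally the correct counts. Different labs find different winners, and you must check whether your family suffers at all. Then plot curated annotations, or a consensus anchored to experimental evidence.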